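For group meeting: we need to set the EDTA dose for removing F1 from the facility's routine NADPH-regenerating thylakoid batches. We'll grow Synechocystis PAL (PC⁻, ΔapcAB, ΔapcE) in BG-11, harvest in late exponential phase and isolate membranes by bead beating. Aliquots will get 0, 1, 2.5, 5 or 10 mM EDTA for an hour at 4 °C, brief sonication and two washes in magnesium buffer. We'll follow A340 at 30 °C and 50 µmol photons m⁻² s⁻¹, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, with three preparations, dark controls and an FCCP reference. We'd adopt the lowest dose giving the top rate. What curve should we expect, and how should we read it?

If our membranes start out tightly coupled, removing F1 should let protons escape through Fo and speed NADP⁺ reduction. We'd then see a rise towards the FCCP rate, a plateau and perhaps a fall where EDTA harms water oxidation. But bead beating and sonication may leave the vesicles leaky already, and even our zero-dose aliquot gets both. The planned FCCP reference covers that worry, because membranes that were already leaky would run no faster with it. What we still need to ask is whether raising EDTA changes something besides coupling that could flatten the curve early. In modest light, an obvious candidate is the antenna, since a wash that releases F1 might also release phycobilisomes from the membrane surface. The genotype settles this. PAL makes neither the phycocyanin rods nor the allophycocyanin core, so every aliquot collects light through its membrane-bound pigments, and we load equal chlorophyll. Damage to water oxidation remains possible, but should appear as rates falling short of untreated membranes given FCCP.

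Let's run the series as written and expect a rise followed by a plateau. A plateau above the zero-dose rate and close to the FCCP rate means that enough F1 has gone to uncouple the membranes essentially fully, which is what NADPH regeneration needs. We'll adopt the lowest dose that gets there in all three preparations.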